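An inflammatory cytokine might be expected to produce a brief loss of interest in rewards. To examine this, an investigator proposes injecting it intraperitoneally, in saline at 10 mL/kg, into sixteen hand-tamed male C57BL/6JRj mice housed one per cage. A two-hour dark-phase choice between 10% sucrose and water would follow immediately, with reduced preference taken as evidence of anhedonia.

Sucrose preference, 100 × sucrose / (sucrose + water), falls whenever water intake alone rises. An unfamiliar injection, saline included, adds roughly half a milliliter of water even in tame mice, enough to cost nearly 20 points at 2 mL of sucrose. One workable remedy is to inject saline before daily sessions, allowing about two weeks, until water on those days matches uninjected levels. The investigator should then test the cytokine beside a saline group, analyze both volumes, and withhold any claim of anhedonia if only water has changed.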